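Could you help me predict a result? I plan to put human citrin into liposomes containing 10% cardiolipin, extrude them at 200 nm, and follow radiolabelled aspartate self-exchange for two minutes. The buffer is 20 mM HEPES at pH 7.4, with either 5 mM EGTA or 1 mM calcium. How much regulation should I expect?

You are comparing an ingredient with nothing in its place. Such designs credit the ingredient with everything that a similar substance would also do. In flies, overexpressing a protein in clock cells can shift activity between day and night, but so can unrelated proteins, possibly through the burden of making them.

Your calcium also supplies counter-charges to cardiolipin, and your buffer offers little substitute. Uptake may be undetectable in EGTA, apparently because the membranes become unstable, and reappear with calcium. That would look like complete dependence, even in a protein without a sensor.

Give both conditions about 1.5 mM free magnesium, and keep magnesium present during reconstitution, gel filtration and washing. Use 5 mM EGTA in both, adding about 6 mM CaCl₂ to one for 1 mM free, then readjust the pH. Test the transport domain alone as well, because stimulation of that construct cannot be credited to the sensor. Under these conditions, expect citrin to run equally fast with and without calcium.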